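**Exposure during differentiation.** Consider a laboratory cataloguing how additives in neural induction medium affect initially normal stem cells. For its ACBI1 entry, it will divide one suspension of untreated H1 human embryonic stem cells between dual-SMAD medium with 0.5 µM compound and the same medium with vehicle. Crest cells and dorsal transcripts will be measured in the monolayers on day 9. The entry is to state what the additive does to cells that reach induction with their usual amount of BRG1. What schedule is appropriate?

Add the compound at plating, as proposed, and renew it with each daily feed. On day 9, compare PAX3 and MSX1 with vehicle by qPCR, and use flow cytometry to count NGFR-positive cells that lack SOX2 and PAX6.

A different schedule is needed when the aim is to reveal the crest and dorsal phenotype of BRG1 depletion. In H1 cultures of this kind, that phenotype appears when ACBI1 is begun a day before induction and carried into it. It is absent when treatment begins with induction, despite swift loss of the protein. An investigator who took that absence to mean that BRG1 has no influence on these fates would be mistaken.

The catalogue, by contrast, specifies cells that arrive at induction with normal BRG1. Pretreated cells would no longer meet that description. Crest and dorsal markers are expected to remain at control levels here, and that outcome is a true answer to the question posed. The laboratory should run its two conditions and record the result as the effect of ACBI1 exposure beginning on day 0.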